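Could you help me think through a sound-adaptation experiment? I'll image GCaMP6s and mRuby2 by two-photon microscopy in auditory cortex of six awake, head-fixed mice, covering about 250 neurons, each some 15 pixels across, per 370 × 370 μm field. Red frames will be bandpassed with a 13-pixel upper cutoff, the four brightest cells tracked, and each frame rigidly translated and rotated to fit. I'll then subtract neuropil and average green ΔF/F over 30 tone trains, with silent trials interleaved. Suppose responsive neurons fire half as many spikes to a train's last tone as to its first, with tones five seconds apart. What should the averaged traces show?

Let's start with what could distort the last response relative to the first. We might worry that the filter cutoff or tracking only four cells leaves residual motion. But four bright, separated cells are enough to fix translation and rotation, and the cutoff is near the soma size. Other settings might change the error by a fraction of a pixel, which is small against a 15-pixel cell. To fake or erase a halving, that error would have to be large and tied to tone position. Thirty trains reduce random jitter roughly fivefold, and the red channel would reveal sound-locked movement.

Then we have the indicator. GCaMP6s decays over roughly a second or two, so after five seconds only a small tail remains, which we handle by measuring from each tone's preceding baseline. Its nonlinearity can shift the ratio somewhat, but for modest spike counts it shouldn't hide a twofold change.

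So we should see a distinct transient after each tone, shrinking through the train, with the last roughly half the height of the first in responsive neurons, while silent trials stay nearly flat. We can read that as adaptation, treating the fluorescence ratio as an approximation of the spike ratio.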